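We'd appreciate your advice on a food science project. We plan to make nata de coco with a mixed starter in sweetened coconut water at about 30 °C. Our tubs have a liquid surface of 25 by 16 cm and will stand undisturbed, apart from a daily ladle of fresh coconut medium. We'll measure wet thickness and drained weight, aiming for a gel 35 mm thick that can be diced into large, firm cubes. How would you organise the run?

I would hold the first pellicle on a fixed mesh, because ladling onto a floating one risks giving you cubes that separate into leaves. In static Komagataeibacter xylinus cultures in Hestrin-Schramm medium at 28 °C, daily feeds only 1 mm deep submerge the pellicle and create a stack with no bonding between sheets. Mesh at the original surface prevents the sinking and gives one slab. That result hasn't been established for a mixed starter in coconut water, so begin with the same arrangement in a pilot tub.

1. Obtain food-grade stainless steel mesh with an aperture close to 1 mm. K. xylinus cellulose grows into this and is still reasonably easy to remove. A 2 mm aperture makes harvesting harder and more wasteful, and 0.18 mm gives no attachment.
2. Mount it on a rigid, level frame, and sanitise the frame, mesh and tub. Allow about 6 cm between the mesh and the breathable cover.
3. Pour in inoculated medium until the meniscus meets the mesh. Do this before any skin forms, and keep the frame at that height throughout.
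4. Wait for the first pellicle to form in the mesh.
5. Swap the ladle for a measuring cylinder. Your surface is 400 square centimetres, so add 40 mL from above each day for a depth of 1 mm. Smaller portions might lessen layering, but don't rely on them to replace the support.
6. At about two weeks, remove the pilot gel, measure it and cut through it. Push the top sideways against the bottom to see whether layers slide.
7. Use its thickness to set your schedule. The K. xylinus system gains slightly less than 1 mm daily, which would put 35 mm at around six weeks.

If the pilot holds together, set up the remaining tubs identically, feed them to 35 mm, and peel off the slabs for draining, weighing and dicing.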